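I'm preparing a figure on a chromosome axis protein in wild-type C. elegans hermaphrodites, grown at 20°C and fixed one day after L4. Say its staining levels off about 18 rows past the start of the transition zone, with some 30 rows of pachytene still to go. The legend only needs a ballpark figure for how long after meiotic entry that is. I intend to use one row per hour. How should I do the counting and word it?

One row per hour is suitable here, and it gives you roughly 18 hours.

The rule misleads when an interval lies in mid-to-late pachytene. Nuclei start out at about 1.2 rows per hour as they leave the transition zone, then drop to about 0.8 from 20 rows before the end of pachytene and 0.57 from 12 rows before it. Crossing that later territory takes around 50% longer than the rule says. Your interval begins at meiotic entry and stops well short of those rows, and you want only a rough average, which is what the rule is good for.

In each gonad, take the start of the transition zone as zero and count rows to the point where staining levels off. Average the counts across gonads and read each row as an hour. If the mean is 18, write: "Staining reaches a plateau about 18 rows after meiotic entry, corresponding to roughly 18 hours at one row per hour."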